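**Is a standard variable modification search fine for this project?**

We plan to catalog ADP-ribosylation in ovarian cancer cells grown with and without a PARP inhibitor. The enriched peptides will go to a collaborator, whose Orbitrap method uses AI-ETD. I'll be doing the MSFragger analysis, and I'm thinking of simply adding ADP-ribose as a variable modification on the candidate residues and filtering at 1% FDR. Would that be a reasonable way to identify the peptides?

**Best answer:** AI-ETD spectra are made by transferring electrons to peptide ions while infrared light helps the fragments separate. The backbone breaks mainly into c and z ions, and ADP-ribose largely stays attached to its residue. A variable modification search predicts just such fragments, so your plan is reasonable.

You may have seen advice to replace variable modifications entirely with labile mass offsets. That pays off for phosphopeptides in Orbitrap HCD at normalized collision energies of 35–37, where much of the phosphate is knocked off and an offsets-only search outperforms both conventional and hybrid searches. Your collaborator is producing a different kind of spectrum. For ADP-ribosylated peptides under AI-ETD, going fully labile gives fewer matches, and conventional or hybrid searching is the better choice.

Add 541.0611 Da as a variable modification on your candidate residues, include c and z ions in the scoring, and filter at 1% FDR as you proposed. Use the same settings for the inhibitor-treated and untreated cells, and go ahead with the catalog.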